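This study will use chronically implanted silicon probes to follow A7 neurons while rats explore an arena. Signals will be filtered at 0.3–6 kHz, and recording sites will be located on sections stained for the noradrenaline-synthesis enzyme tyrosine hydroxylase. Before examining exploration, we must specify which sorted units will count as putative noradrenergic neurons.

With glass electrodes and 0.3–3 kHz filtering, rat A7 candidates mostly lack notches and overlap other cells in width, but their onset-to-trough time exceeds about 1.7 times their first-phase duration. Should that carry over to probes, notch or width rules would misclassify units. We will therefore measure both times on averaged spikes, ending the first phase at the post-peak baseline crossing. Slow, regular units among stained neurons will serve as references. If the ratio separates them best, we will cut at its gap; if trough time does equally well, we will use that; failing both, we will use histology and firing. Every accepted unit must lie among stained neurons.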